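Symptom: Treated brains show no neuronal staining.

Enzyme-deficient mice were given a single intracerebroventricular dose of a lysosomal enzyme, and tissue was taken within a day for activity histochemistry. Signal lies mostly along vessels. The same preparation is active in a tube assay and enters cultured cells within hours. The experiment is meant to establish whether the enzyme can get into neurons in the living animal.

Repeat the experiment with the main collection at 48 hours and, if animals allow, another at 72 to 96 hours. Do this before altering the dose or reporting failed uptake.

Cultured cells are bathed directly in enzyme, whereas neurons must receive it through tissue. With β-galactosidase, a mainly perivascular pattern is expected throughout the first day, and hippocampal neurons take about two days to become visibly positive. Slow transport may be responsible, but the cause is untested. Your present slides therefore leave the delivery question open.

On the repeat, give vessels and neuronal layers their own scores, and include CA3. Judge background against untreated knockouts and the neuronal pattern against wild-type sections. For supporting evidence, run a Western blot on spare tissue. Lysosomes trim β-galactosidase by about 20 kDa, so a predominantly smaller band supports lysosomal arrival, though it cannot tell you in which cells.

The 48-hour figure has only narrow, qualitative support, and the later window is a precaution against slower arrival. If your enzyme is a different one, first locate its onset with a pilot covering several days.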